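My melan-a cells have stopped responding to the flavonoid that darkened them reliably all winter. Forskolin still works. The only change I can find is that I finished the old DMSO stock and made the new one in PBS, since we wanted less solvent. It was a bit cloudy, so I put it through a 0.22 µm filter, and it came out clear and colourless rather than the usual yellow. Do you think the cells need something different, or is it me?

It's almost certainly the stock, and it's easily fixed. Many flavonoids barely dissolve in PBS, so the cloudiness was undissolved compound, and the filter removed it along with the yellow colour. Your cells have been getting little more than PBS, and the forskolin response shows they can still make pigment.

Discard that stock and remake it in anhydrous DMSO. To cut the solvent, make it more concentrated, as far as solubility allows: a 50 mM stock gives 50 µM at just 0.1% DMSO, which cells generally tolerate well. It should be clear and its usual yellow. DMSO stocks handled cleanly don't normally need filtering. Keep single-use aliquots at −20 °C, protected from light.

Add the stock to warm, serum-containing medium just before use, mix immediately, and check for crystals under the microscope. Don't make an intermediate dilution in PBS or filter the dosed medium, as you could lose the compound again.

For the next run, compare the fresh stock at your winter dose with matched DMSO and forskolin. If you want confirmation today, dilute both stocks to the same nominal concentration in methanol and compare their UV-visible spectra. The PBS one should have lost most of its peak. Should fresh stock also fail, try new powder, and if you really must avoid DMSO, try hydroxypropyl-β-cyclodextrin with its own vehicle control.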